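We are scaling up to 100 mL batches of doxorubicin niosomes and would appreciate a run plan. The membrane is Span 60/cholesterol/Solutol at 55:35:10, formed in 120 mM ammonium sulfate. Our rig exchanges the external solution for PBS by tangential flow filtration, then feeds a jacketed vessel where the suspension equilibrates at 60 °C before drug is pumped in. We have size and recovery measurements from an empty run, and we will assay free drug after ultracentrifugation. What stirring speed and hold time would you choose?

The vesicles sit in a hot vessel before they ever meet the drug. With this composition, heat appears to discharge the ammonium sulfate gradient, so you could lose the driving force during equilibration. Set the jacket to room temperature, where doxorubicin already crosses these membranes.

Next, fill the filtration reservoir with 0.1 M Tris, pH 9.0, and finish the exchange shortly before dosing. Keeping PBS would sacrifice around half the achievable entrapment, probably because less drug is in the neutral form that permeates.

Pump 10 mL of 1 mg/mL doxorubicin in saline into 90 mL of suspension. Stir only to blend, and cover the vessel. Withdraw samples after 15, 30 and 60 minutes, spin them at 4 °C, and adopt the time with the lowest ratio of free to total drug. Expect to capture roughly three-fifths, so plan a final purification.

Data behind these settings are scarce, so confirm them at small scale. Use Tris-cored vesicles to estimate gradient-independent uptake, a vesicle-free spin to detect precipitation, and total drug recovery to detect alkaline degradation.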